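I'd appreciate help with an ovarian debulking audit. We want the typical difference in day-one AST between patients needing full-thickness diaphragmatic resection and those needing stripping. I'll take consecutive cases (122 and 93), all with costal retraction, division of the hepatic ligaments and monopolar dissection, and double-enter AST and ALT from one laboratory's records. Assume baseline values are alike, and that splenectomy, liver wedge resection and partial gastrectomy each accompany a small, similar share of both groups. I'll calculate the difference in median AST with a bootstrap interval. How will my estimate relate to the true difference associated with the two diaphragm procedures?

The AST you measure will come mainly from liver cells injured by retraction, mobilisation and nearby cautery, with some from diaphragm and abdominal wall muscle. Both groups share the exposure steps, so both should show a rise. Could that shared injury hide the difference? It adds scatter, but a common contribution largely subtracts out. If resection requires longer or harder retraction, the extra AST is part of the difference associated with that operation. The accompanying resections are too infrequent and evenly distributed to be likely to shift one median much more than the other.

Enzyme inside the excised diaphragm leaves with the specimen, while injured tissue left behind releases it into blood and lymph. Some is lost in shed blood or in pleural and peritoneal fluid, and the rest is diluted by infusions. However, liver enzyme enters the sinusoids directly, so drains should divert little of it. Your outcome is also the circulating concentration, which properly includes these losses.

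AST is then cleared with a half-life of roughly 17 hours, so a day-one sample still captures much of the rise. Timing could matter if one group were consistently sampled sooner after surgery, but even a two-hour offset changes a decaying signal by only about 8%, and less while release continues. That would matter only for a small difference. At the bench, occasional haemolysis adds red-cell AST, but it should neither favour one group nor move a median much, and one laboratory gives you a common scale.

Your estimate should therefore be close to the true difference in median day-one AST, with no material bias expected in either direction, and the bootstrap interval should fairly describe its sampling uncertainty. Go ahead, resampling within each group. Report it as the difference associated with the procedures as performed, using ALT to help judge whether any excess is mainly hepatic.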